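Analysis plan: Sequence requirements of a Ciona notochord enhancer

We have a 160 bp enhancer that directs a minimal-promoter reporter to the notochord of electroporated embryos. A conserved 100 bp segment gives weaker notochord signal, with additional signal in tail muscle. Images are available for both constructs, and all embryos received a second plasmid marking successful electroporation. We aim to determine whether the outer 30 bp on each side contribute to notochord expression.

The usual analysis would declare the outer sequence unnecessary because the core still labels the notochord. That inference is unsafe, since a core that is active alone can be silent when its flanks are replaced. The two changes produce different spacing and junctions, and the muscle signal suggests that trimming has already altered regulation.

Our reference will be the shortest fragment that retains notochord specificity, with sequence extending past the conserved segment. For every truncation, we will report brightness and the fraction of marker-positive embryos expressing in notochord, muscle and other tissues separately. We will also assay the reversed core. No fragment with weaker or wider expression will be treated as equivalent to the reference.

The primary comparison will pair each flank deletion with a substitution of the same bases that preserves length. It will cover the upstream flank, the downstream flank and both together. We will call a flank dispensable in this reporter only if both operations preserve strength and pattern. Complete silence will be recorded as a possible biological outcome.

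To detect opposing activities, we will assay core halves and block mutations, looking for increased as well as reduced expression. Informative mutations will be rebuilt in the reference, and claims of necessity or sufficiency will be restricted to the backgrounds tested.

Any conflict between deletion and substitution will trigger a second, unrelated replacement and a series of intermediate native truncations, with no assumption that activity declines steadily with length. Silencing by separate, nonoverlapping substitutions will count against an accidentally introduced repressor site. Because the assay is transient, we will confirm silence in several independent electroporations, each with the marker and a parallel intact control.

There is too little evidence to predict how likely a conflict is. Finding one would not prove that the flanks counteract repression in the core, or that the endogenous locus requires them.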